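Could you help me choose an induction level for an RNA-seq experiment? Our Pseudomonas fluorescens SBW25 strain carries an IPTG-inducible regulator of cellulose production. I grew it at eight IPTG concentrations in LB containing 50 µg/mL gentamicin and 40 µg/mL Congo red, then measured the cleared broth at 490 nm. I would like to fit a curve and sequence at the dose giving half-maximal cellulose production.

Readings like these fall whenever centrifugation removes dye, whether it is attached to cellulose or simply insoluble. Gentamicin can make Congo red insoluble, so your midpoint may be misplaced. Fitting a baseline won't reliably rescue it, since precipitation also reduces the dye available for binding.

I would redo the titration. Maintain selection through the overnight, resuspend the pelleted cells in plain LB, and exclude gentamicin from the whole IPTG series and its controls. Fit those data instead. This interference is known only qualitatively, so separately incubate and spin uninoculated dye medium with and without gentamicin, and compare absorbances.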